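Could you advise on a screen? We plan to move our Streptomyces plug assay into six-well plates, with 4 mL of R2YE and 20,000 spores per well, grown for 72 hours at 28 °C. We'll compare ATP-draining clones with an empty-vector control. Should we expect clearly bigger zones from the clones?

You're applying a stress that cultures can create for themselves, and a control that is already stimulated makes any treatment look feeble. Nerve-like cells fitted with a dopamine receptor, for instance, extend processes without added stimulant, probably because they secrete dopamine.

Your wells have as many spores per millilitre as a 20 mL dish with 10⁵. At that density the control can begin producing antibiotics, probably from starvation, so good clones could be scored as failures.

This doesn't hold in every lab, and wells may behave differently, so run a pilot. Try 200 spores per well, equivalent to the recommended 10³ per dish, alongside 2,000 and 20,000. Keep the agar volume constant, and screen at a density giving reliable growth and small control zones.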